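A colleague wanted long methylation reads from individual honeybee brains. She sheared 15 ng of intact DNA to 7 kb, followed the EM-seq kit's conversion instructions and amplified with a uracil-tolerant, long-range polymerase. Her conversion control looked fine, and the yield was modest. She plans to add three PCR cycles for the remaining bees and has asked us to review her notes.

Change the denaturation first. Elute the protected DNA in 6.6 µL, add 13.4 µL formamide (about 67%), hold at 80 °C for 10 minutes and chill at once. Proceed straight to the 100 µL deamination, because APOBEC tolerates this carryover. The kit's 20% formamide at 85 °C yields less long library, probably through strand breakage, and three more cycles cannot restore lost templates. The complexity benefit is less certain than the yield benefit, so she should try both conditions on one divided extract, keeping cycles equal and comparing duplicates at equal depth.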